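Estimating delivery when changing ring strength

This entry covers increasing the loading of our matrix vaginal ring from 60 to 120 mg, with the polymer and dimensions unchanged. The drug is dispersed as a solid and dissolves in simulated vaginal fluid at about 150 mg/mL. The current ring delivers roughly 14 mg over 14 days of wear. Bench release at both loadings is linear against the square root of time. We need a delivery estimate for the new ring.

Use ordinary square-root scaling for this ring.

1. Compare release with solubility, because delivery plateaus with loading when a poorly soluble drug saturates vaginal fluid. Here even 0.5 mL dissolves about 75 mg, against roughly 1 mg released daily, so the matrix controls delivery and loading-specific slowing factors are unnecessary.
2. Multiply 14 mg by √(120/60) to get about 20 mg, since release of dispersed drug grows approximately with the square root of loading.
3. Confirm that the bench slopes differ about 1.4-fold, because extra solid can alter the matrix.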